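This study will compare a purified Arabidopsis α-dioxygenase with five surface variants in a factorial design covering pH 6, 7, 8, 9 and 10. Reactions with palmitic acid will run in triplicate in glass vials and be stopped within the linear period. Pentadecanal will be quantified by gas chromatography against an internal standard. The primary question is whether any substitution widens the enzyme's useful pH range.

Profiles will be estimated in individual 0.1 M buffers: acetate (pH 6), Tris–HCl (pH 7–9) and glycine–NaOH (pH 9–10). Universal mixtures are excluded because phosphate and certain sulfonate Good's buffers can suppress α-dioxygenases unevenly across pH, distorting even normalized profile widths. Since evidence across this family is sparse, each protein will be assayed in both pH 9 buffers. Any difference will be reported as a buffer effect, without pooling. A profile will be classified as narrow only after confirmation in another buffer at the same pH values.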